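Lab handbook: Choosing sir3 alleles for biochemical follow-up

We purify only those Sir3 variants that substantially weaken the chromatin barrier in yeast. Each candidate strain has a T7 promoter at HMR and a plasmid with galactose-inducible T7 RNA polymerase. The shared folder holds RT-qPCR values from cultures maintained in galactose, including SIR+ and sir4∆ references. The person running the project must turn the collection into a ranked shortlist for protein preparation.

A shortlist drawn from those values could discard the interesting alleles. Even intact silent chromatin leaks after long exposure to T7 polymerase, shrinking a range of roughly two orders of magnitude to a few-fold and crowding healthy and defective strains together.

1. Regrow three cultures per strain in selective 2% raffinose, using colonies that have never been on galactose. This matters most, because normalization cannot recover the initial barrier.
2. At OD600 0.7, sample and then add galactose to 2%, so exposure has a known start.
3. Freeze pellets at 0.5, 1, 2, 4 and 8 hours to separate early protection from later escape.
4. Quantify random-primed total RNA, since poly(A) selection may miss T7 transcripts. Include polymerase-free controls for background and polymerase immunoblots for equal induction.
5. Choose one time, usually two hours, when sir4∆ is high and SIR+ remains near baseline. This leaves room to resolve partial defects.
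6. Divide normalized sir4∆ signal by each candidate's normalized signal. Shortlist the lowest ratios, which mark the weakest barriers, and record the time used.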